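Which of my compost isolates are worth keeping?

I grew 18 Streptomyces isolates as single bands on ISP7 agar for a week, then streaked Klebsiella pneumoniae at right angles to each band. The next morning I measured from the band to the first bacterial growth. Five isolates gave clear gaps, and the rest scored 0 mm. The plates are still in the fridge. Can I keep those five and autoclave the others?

Best answer: Look at the other thirteen again first. Klebsiella can grow right beside an active Streptomyces yet be thinned or absent farther out, and your measurement stops before it gets there. This paradoxical zone has been seen with your combination on ISP7, although its cause and its frequency elsewhere are unknown.

Read each streak to its far end against a control on producer-free ISP7 of the same age. Mark stretches as normal, impaired or empty, recording where each starts and ends relative to the band's edge. Subtract start from end, and total the impaired and empty lengths separately.

If you have no controls, or dragged a small loop outward, repeat the assay, because a loop running out of cells mimics distant inhibition. Swab a 0.5 McFarland suspension evenly in streaks as long as the plate allows. Replicate controls must grow evenly throughout, and thinning counts only if it exceeds their variation.

Keep anything showing distant inhibition and retest it with fresh inoculum. Call an isolate inactive under these conditions only if its entire streak matches the control.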